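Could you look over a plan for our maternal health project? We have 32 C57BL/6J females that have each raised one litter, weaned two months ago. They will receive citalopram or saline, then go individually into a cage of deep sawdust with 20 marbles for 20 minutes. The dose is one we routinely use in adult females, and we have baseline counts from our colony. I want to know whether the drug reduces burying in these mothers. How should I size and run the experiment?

Most people would start from their usual adult female baseline and run a standard comparison against vehicle, and that is the right choice here.

Borrowing that baseline goes wrong when lactating dams are tested with their pups. Those dams bury almost nothing, which leaves a drug no room to lower the count, and nursing dams may also respond to different doses. Your females weaned their litters two months ago. They are no longer lactating and have no pups with them, so go ahead as usual.

Take the standard deviation from your colony records and use about 16 × (SD / expected difference)² mice per group for 80% power. Your 16 per group can detect a difference of about one standard deviation. Randomize treatment, acclimate each mouse for 30 minutes on 5 cm of sawdust, and add the marbles. After 20 minutes, have someone blind to treatment count those at least two-thirds covered. Compare the groups directly, and check activity and rotarod performance so that you can recognize sedation.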